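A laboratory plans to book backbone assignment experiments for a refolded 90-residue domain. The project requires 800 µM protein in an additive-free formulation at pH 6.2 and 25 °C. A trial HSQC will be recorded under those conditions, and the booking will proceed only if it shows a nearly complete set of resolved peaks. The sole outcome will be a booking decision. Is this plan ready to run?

Model answer: It relies on one heavily loaded sample, and materials that stick together often yield less signal under such conditions. A folded domain may well aggregate at 800 µM, losing its core peaks and leaving a central cluster that mimics disorder. This misleads anyone who uses the spectrum to diagnose folding.

Here, though, the question is whether the required sample gives usable peaks. Signals lost through aggregation are as useless for assignment as signals lost through overlap, and recovering them in another solution could not change the decision.

The plan is ready. Record the HSQC as specified, count resolved backbone peaks against the number of residues minus prolines minus one, and book the time if nearly all are present.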